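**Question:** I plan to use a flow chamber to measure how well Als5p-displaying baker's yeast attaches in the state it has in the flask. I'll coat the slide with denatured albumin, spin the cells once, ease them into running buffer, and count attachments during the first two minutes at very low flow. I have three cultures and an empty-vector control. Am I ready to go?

**Best answer:** Your cells experience a mechanical treatment before the one you control in the chamber. Living material reacts to preparation, and that reaction is easily reported as its ordinary condition. Cartilage researchers meet this when they digest tissue overnight to release its cells: the cells make stress proteins meanwhile, which then appear to have come from the joint.

Your equivalent is the spin. Force is thought to gather Als5p into patches that grip more strongly, so you could credit the flask with attachment acquired during harvesting. The empty-vector control won't reveal this, since it has no Als5p to activate.

In bead assays, pelleting and gently resuspending just once can lift initial binding roughly 1.7-fold, even without a vortexer. The size in your chamber is unknown. Grow the yeast in medium buffered with 50 mM MES at pH 5.5, use that medium as the running fluid, and load the culture slowly and directly. If you need a separate buffer, first try the transfer using the culture's own medium, and keep it only if attachment matches an uncentrifuged sample.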